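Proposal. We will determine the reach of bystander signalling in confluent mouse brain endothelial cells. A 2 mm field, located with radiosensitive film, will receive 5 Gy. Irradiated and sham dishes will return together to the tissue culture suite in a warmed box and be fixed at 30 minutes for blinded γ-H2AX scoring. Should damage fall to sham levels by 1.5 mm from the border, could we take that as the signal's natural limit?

Review. The design disturbs the fluid over the cells during the very process whose range it measures. A signal that is remade at every step can travel well beyond the reach of diffusion, but only while enough accumulates at each step to start the next. Agitation can thus shorten its range.

Endothelial bystander signalling appears to be such a relay, and the ride in the box would probably wash its messengers out of the still layer above the cells. Movement can reduce damage at 1.5–3 mm in this system, although support is limited and dilution is an inference. The proposed limit might therefore be set by the handling. Sending the shams along does not help, since they have no radiation-induced signal to lose.

As written, the result should be described as a probable underestimate of the undisturbed response. To claim a range, hold the dishes warm and still from exposure to fixation, with no medium change. If routine transport is unavoidable, add a stationary group with its own shams, also fixed at 30 minutes. Specify the 1.5–3 mm band in advance, and report the stationary excess over sham minus the transported excess as the handling bias.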